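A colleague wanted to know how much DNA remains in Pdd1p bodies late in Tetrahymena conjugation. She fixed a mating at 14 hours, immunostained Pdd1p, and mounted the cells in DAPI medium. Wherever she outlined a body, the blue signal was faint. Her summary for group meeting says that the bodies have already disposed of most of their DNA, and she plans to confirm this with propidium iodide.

Her conclusion is probably reversed. Such bodies are faint with DAPI but brilliant with anti-DNA antibody, which points to concentrated DNA. Propidium iodide cannot settle the matter, since whatever hinders DAPI is unidentified and could hinder it too.

She should repeat the staining with an antibody recognizing double-stranded DNA, include a DNase control, and report background-subtracted body-to-nucleoplasm ratios for both labels. As the case for enrichment is qualitative, she should also hybridize a fluorescent probe to an eliminated repeat. Signal inside the bodies would show that this DNA remains, whether excised or not.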